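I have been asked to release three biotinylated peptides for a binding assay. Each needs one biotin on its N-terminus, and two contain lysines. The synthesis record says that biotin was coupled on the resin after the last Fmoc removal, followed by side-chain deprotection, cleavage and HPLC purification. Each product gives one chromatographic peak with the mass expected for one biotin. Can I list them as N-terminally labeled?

One added mass would leave the site open if we had treated unprotected chains with something like a 2-pyridinecarboxaldehyde. Selectivity and stability then depend on the particular chain and reagent, and I would want several reagents screened on each. Here, though, the biotin went on while the reactive side chains were still protected. The terminal amine was the only available partner, and the resulting amide is stable. The usual purity and mass checks are enough, so I will list all three as N-terminally biotinylated and release them.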